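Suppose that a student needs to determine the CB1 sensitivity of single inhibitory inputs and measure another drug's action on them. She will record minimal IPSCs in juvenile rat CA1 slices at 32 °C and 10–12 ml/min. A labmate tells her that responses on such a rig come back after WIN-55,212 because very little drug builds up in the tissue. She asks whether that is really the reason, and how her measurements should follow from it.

Limited accumulation is a possible explanation, but it has not been demonstrated. The procedure follows from the recovery itself.

Each stimulus yields either a failure or an IPSC of variable size. The mean response is therefore A = p × a, where p is the success probability and a is the mean successful amplitude. Dropping failures would hide changes in p, so average every sweep.

Let A₀ come from a 5-minute baseline. Apply 1 µM WIN for just 2 minutes, and let A₁ be the mean during the dip. Sensitivity is S = 1 − A₁/A₀, which is about 0.4 for sensitive inputs. Few sweeps contribute, so judge S against the fluctuation among equally long baseline windows.

Let A₂ be the mean after washing and A₃ the mean in the second drug. That drug's effect is E = 1 − A₃/A₂, which describes an unsuppressed input when A₂ ≈ A₀. Under her conditions, this takes roughly 5 minutes of plain washout, so saving WIN for last would delay identification needlessly.

She should give one pulse, wash without antagonist, reject inputs that never regain A₀, and measure E once the baseline is stable.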